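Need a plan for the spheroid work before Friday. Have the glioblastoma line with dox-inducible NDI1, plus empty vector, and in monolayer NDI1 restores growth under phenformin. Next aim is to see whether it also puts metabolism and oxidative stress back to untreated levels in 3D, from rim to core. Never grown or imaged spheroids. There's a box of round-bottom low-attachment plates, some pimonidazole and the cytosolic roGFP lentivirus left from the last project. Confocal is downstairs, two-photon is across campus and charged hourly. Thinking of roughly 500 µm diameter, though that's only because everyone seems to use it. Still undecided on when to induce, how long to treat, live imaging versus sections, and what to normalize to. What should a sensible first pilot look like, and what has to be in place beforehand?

I'll pilot 350 to 400 µm spheroids to limit necrosis, using cryosections because confocal won't reach the core. Two-photon can wait.

1. Beforehand, I need separate stable cytosolic and matrix roGFP lines without other GFP reporters (about two weeks), anti-pimonidazole antibody, NEM and cryostat access.
2. By Friday, I'll order matrix roGFP and seed 500 to 4,000 cells per well, sizing on day four.
3. All lines get dox for 48 hours, then vehicle or my monolayer phenformin dose for 24, with eight spheroids each.
4. I'll give 100 µM pimonidazole for two hours, block with 20 mM NEM, fix, and stain central sections for pimonidazole and NDI1.
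5. I'll calibrate roGFP with DTT and diamide, compare against each line's vehicle at matched depths, and normalize medium lactate to DNA.

Restored respiration should bring any core hypoxia back. NDI1 faces the matrix and may leak electrons there when low oxygen stalls it, even without phenformin, while the cytosol looks normal. That's uncertain in chronically hypoxic glioblastoma, so I'll check core matrix roGFP against untreated empty vector.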